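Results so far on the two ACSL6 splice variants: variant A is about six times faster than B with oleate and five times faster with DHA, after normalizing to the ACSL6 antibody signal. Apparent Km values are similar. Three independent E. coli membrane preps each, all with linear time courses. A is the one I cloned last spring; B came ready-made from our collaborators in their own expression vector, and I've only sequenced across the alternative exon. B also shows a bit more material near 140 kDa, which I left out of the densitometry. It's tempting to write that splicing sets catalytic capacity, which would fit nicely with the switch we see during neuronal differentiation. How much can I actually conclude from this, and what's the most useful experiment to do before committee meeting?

You can conclude that your A preparations have five to six times more activity per unit of monomer signal, but not yet that splicing is responsible. Variant and vector are confounded, and three preps reproduce any construct defect three times. First check whether B's vector adds a C-terminal tag that A lacks. Even a short one can slow ACSL6 enough to explain your gap while leaving time courses linear, probably by hindering closure of the C-terminal domain. Not every construct suffers, so this needs testing. Similar Km values and nearly the same ratio for both substrates are also just what you would see if less of B were active, although a real turnover difference remains possible.

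The most useful experiment is to put B's exon into your A plasmid, verify it, and compare three parallel preps of each with empty vector subtracted. Both should be untagged or identically N-terminally tagged, and stop at the last native residue, so fix A first if needed. Include the original B for comparison. Send both original plasmids for whole-plasmid sequencing today, since a mutation, different tag or altered N terminus could explain the gap within days.

The 140 kDa material could be dimer or aggregate. ACSL6 dimers can survive mild SDS treatment and belong in the densitometry, which would make B look slower still, while aggregate may signal poor folding. Check that it is absent from empty vector, and compare fully reduced samples warmed to 37 °C with boiled ones. Also confirm that the antibody binds outside the alternative exon and that your signals are in the linear range.

If the gap disappears, the construct was responsible. If it persists, the exon affects turnover or folding, and expression in mammalian cells is the next test. For committee, present the difference as preliminary and the differentiation link as your hypothesis.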